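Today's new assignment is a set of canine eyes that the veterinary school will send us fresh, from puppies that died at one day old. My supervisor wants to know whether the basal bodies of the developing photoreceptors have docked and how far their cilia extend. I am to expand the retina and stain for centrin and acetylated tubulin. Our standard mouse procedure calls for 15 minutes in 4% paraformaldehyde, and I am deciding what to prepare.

Dog tissue makes me pause, because brief fixation damages adult canine outer segments, probably by leaving their membrane stacks poorly stabilized. To image those, I would use 4% paraformaldehyde for 3 hours and then 2% for 24 hours. But day-old puppies have not yet formed outer segments, so there are no stacks to protect. My targets are basal bodies and cilia, for which a short fixation is adequate. I will keep the standard 15 minutes and measure the expansion factor as usual before reporting any lengths.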